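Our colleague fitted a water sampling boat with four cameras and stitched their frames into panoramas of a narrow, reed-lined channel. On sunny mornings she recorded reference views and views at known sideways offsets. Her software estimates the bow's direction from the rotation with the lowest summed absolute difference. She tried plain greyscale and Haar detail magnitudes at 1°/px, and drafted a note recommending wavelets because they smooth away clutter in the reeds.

Review: The recommendation needs one more control. Haar details are zero wherever the image is uniform, so her wavelet pipeline also removes the sky. Her greyscale pipeline retains it, and the strong contrast probably locks the match onto the closest reeds, whose outlines move most as the boat drifts.

She should choose a sky threshold from the intensity histogram and inspect the mask, making sure it leaves sunlit water and banks alone. She should then set the sky to zero in both reference and test panoramas, preserve the remaining values, and verify that the skyline has less contrast than before. For all three versions, she can report the offset where 10% of positions miss by more than 22.5°.

At her resolution, this change can take pixels from the bottom of the ranking to above wavelets. If wavelets beat only untouched greyscale, sky handling is enough to deliver her gain.

The smoothing explanation is doubtful too. Wavelets tend to benefit from fine, distant texture at around 0.5°/px. That is unverified on water, so she should compare 0.5, 1, 2 and 4°/px.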